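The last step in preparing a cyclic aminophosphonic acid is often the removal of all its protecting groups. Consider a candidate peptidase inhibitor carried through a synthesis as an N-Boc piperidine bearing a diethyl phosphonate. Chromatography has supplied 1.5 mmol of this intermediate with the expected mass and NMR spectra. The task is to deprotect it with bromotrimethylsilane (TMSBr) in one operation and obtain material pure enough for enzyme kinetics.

This reaction should be run with 3-mercaptopropyl silica and triethylamine present from the outset. Ester cleavage produces two equivalents of ethyl bromide, which can alkylate the newly exposed nitrogen at room temperature. Leaving out base is no dependable safeguard, because anhydrous deprotection may generate too little acid to protonate the amine. Once formed, the N-ethyl impurity survives evaporation and usually accompanies the product through extraction and desalting. The supported thiol intercepts ethyl bromide, presumably assisted by the base. Triethylamine without thiol could increase the damage.

1. Weigh dry silica supplying three to four equivalents of thiol. Divide the required millimoles by the loading: 6.0 mmol at 1.2 mmol/g takes 5.0 g.
2. Add the substrate, three to four equivalents of triethylamine and enough dry acetonitrile for a mobile slurry, working under nitrogen.
3. Cool to 0 °C and introduce eight equivalents of TMSBr, here 12 mmol, dropwise.
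4. Stir at room temperature until quenched aliquots show complete deprotection by LC-MS, allowing roughly half a day to two days. Silica consumes some TMSBr, so replenish it if progress stops.
5. Filter, rinse with acetonitrile and concentrate. Stir the residue for one hour in aqueous methanol, and wash the silica with that solvent to recover adsorbed product.
6. Desalt the combined material by ion exchange or reversed-phase chromatography. Prepare the hydrochloride if greater water solubility is needed.

Assess purity after desalting, because triethylammonium resembles an N-ethyl group by NMR. Neither a lone phosphorus resonance nor the loss of O-ethyl signals rules out alkylation. A species 28 mass units above the target may be N-ethyl amine or monoethyl ester, with methylene signals near 3.2 or 3.9 ppm respectively. Persistent alkylation calls for extra thiol and a shorter reaction.

Experience is limited to one compound family and does not prove both additives essential. Verify these starting conditions on a small scale.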